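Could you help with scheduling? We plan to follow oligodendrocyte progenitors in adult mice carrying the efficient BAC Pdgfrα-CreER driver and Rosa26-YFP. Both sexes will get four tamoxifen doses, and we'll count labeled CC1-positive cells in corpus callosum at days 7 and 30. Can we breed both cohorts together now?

Committing all those animals assumes that the label will stay within the lineage, and that depends on driver and reporter jointly. Trouble can arise when specificity shown with one reporter is assumed for another. Your driver, the Kang line, can fill the CNS with GFP when paired with Tau-mGFP, even after one dose, possibly through neuronal recombination. People using that reporter should trace with the weaker Rivers Pdgfrα-CreERT2 line and confirm with Kang and EdU.

Your reporter, though, is Rosa26-YFP, the very partner with which this driver is known to be specific. Expect about 90% of progenitors to be labeled. Breed both cohorts now, spread sexes and litters across the two time points, and give all four doses as planned.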